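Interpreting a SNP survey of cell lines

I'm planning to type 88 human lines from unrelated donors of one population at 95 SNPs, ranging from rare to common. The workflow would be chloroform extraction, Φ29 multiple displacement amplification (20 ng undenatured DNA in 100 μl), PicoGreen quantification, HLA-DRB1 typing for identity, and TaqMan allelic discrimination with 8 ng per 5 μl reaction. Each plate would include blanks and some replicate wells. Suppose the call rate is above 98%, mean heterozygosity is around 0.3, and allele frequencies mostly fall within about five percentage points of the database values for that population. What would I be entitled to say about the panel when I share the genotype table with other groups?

The obvious reading is that you have a well-genotyped panel that looks like an ordinary sample of its population. A call rate above 98% indicates that the assays worked well, and heterozygosity around 0.3 is reasonable for a mixture of rare and common SNPs. With 176 chromosomes, the standard error of an allele frequency is roughly two points at a frequency of 10% and four points at 50%, so the differences from the database are about what sampling alone would give.

That reading would be undone if whole genome amplification had widely miscopied the typed bases or lost one allele from heterozygotes. However, 20 ng is roughly 3,000 diploid genomes, so each allele starts in thousands of copies. Allele dropout is mainly a problem with a few cells or badly degraded DNA, and random priming works adequately on this much template without a denaturation step. Φ29 also proofreads, making roughly one error per hundred thousand to million bases or fewer. Those errors are scattered among molecules, whereas TaqMan reads the bulk signal at one position. An occasional poorly amplified locus would tend to give weak signals or missing calls, and widespread allele loss would depress heterozygosity and smear the clusters. Neither the input nor your results point to that.

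The straightforward reading therefore holds. You can describe the panel as 88 lines, identity-checked by HLA-DRB1 and typed at 95 SNPs with over 98% of calls made, whose allele frequencies at those loci are consistent with the source population. State that amplified DNA was used, mark the missing calls, and include SNP identifiers, allele orientation, per-SNP call rates, Hardy-Weinberg results and replicate concordance. Other groups can reasonably use the table to choose lines by genotype.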